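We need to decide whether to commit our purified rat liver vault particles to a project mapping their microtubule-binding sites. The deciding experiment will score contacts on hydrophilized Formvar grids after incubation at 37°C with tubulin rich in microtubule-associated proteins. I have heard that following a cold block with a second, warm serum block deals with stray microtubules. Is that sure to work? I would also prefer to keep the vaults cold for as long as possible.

Yes, with your film and tubulin, cold blocking followed by warm serum reduces background. It does not eliminate it. Polymerizing microtubules cling to Formvar with no sample on it, and even latex beads acquire some after blocking. Your mapping decision should therefore depend on whether vaults outdo beads.

Whether the warmth itself matters is less certain. That step is described as necessary, but it has not been shown to be better than equal time on ice.

1. Settle the temperature first. Give empty grids 10 minutes in 10% goat serum and 3 minutes in 5% bovine serum albumin, both ice-cold in 20 mM Tris-buffered saline, pH 7.5. Rinse in cold tubulin buffer. Give two grids a further 15 minutes in 10% goat serum at 37°C, and two the same on ice. Add protease inhibitor cocktail at 1:100 whenever you use serum.
2. Add unblocked grids to verify that microtubules assemble and adhere. Rinse everything alike, apply one tubulin mix for 5 minutes at 37°C, and count microtubules in ten random fields per grid. Adopt the all-cold version if it suppresses background equally well. Otherwise, retain the warm step. Either way, vaults may alter slightly during the assay itself.
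3. Examine the tubulin by itself for particles resembling protein assemblies, so that you can omit them when scoring.
4. For the real experiment, adsorb vaults and similarly sized latex beads to separate grids. Then give both your chosen block and the same tubulin incubation.
5. Calculate the proportion of vaults touching microtubules and the proportion of beads doing so. Latex is an imperfect stand-in for a protein surface, so look for a convincing gap.

Commit the material to mapping only if the vault proportion stands well above the bead proportion.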